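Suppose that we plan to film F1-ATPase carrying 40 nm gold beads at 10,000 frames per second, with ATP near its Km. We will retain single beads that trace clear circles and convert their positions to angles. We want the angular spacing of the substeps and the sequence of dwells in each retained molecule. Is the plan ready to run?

Keeping only the best-looking records can exclude a class of real cases, which matters when the remainder supplies a population average. In F1 speed measurements, clear circles can be a slow minority, giving a low Vmax with an ordinary Km. Directional power spectra are then used to select and measure rotors, including noisy ones whose turns angle tracking would miss.

Here, however, the aim is to locate pauses within individual revolutions, and no population speed is sought. A spectral peak gives a rotation rate without saying where or when the shaft stopped. Substep angles and dwells require a reliable angle in each frame, which a blob cannot provide. The plan is therefore ready. Keep the clear circles, plot angle against time, and measure the positions and durations of the pauses in each molecule.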